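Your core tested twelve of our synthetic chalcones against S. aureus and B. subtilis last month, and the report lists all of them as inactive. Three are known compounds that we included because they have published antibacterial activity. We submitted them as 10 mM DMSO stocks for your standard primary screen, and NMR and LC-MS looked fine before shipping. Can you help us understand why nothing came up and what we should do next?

Our best bet is that the screening concentration was below their MICs. A 10 mM stock at 1% DMSO gives 100 µM, only about 20 to 35 µg/mL for typical chalcones, and many primary screens run lower. Published chalcone MICs are often higher than that. Convert the three published values to µM and compare them with the concentration on your report.

If they should have been within reach, consider these causes:

- The compounds may have precipitated in broth, which your NMR and LC-MS wouldn't reveal. Inspecting cell-free dilutions will show this, and warming the stocks and diluting serially in DMSO before adding broth can help.
- The published methods may differ. Disc diffusion zones don't translate into MICs, and strain, medium and inoculum all matter.
- Partial inhibition may have missed the hit threshold, or colour and haze may have masked it. Ask us for the raw readings and antibiotic controls, which would also expose a faulty run.

Next, send us the papers and 1 to 2 mg of each known compound as powder, protected from light. We suggest MICs from 256 µg/mL downward against both organisms, with compound-only blanks and matched DMSO controls. If they work, test the other nine that way. If they stay inactive while dissolved, try the published strain and conditions before relying on them as positive controls.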